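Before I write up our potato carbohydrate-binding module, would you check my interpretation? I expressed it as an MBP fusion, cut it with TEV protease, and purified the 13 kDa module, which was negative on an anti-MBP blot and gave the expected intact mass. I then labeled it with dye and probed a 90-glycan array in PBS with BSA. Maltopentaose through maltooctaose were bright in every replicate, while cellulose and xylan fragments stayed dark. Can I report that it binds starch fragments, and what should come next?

Yes, that is the natural reading. Such a pattern would be suspect if MBP were still part of the probe, because MBP binds maltodextrins and can stay on them even in 10 mM maltose. Intact fusions therefore call for the stronger competitor maltotriose. You, however, removed the tag and checked the purified module before labeling it, so the fluorescence reports the module's own binding.

Continue with your present buffer and characterize the interaction in the usual way.

1. Repeat the array over a dilution series, using scanner settings that keep the brightest spots within range.
2. Subtract local background and plot the replicate mean and spread against chain length.
3. Include an unrelated protein bearing the same dye to check for nonspecific sticking.
4. If you need a Kd, measure binding of unlabeled module to a soluble maltodextrin, for example by calorimetry. Spot brightness also depends on printing density and washing.

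In the manuscript, state that the cleaved module bound the longer malto-oligosaccharides, with no detectable binding to cellulose or xylan fragments under these conditions.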